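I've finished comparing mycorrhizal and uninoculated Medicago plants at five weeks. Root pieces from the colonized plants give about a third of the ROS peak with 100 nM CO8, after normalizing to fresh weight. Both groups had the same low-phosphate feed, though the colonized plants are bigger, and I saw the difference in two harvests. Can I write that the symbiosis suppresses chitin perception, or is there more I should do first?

Not yet. You can write that colonized roots show a reduced CO8-induced ROS burst, but the burst is several steps downstream of perception, and your plants differ in more than colonization.

My main concern is nutrition. The bigger plants probably have better phosphate status despite the identical feed, and their roots may differ in age and branching, which fresh weight won't correct for. Add uninoculated plants given enough phosphate to match their growth, measure shoot phosphorus, and compare equivalent lateral roots. Give controls autoclaved inoculum plus a microbial filtrate, and score colonization for each plant.

The quickest check is to run flg22 alongside CO8. A similar drop suggests a general change in ROS output or detection. Also spike peroxide into unelicited wells from both groups, since colonized roots may simply scavenge more of it.

Then run a CO8 series from 1 nM to 10 µM, using at least six plants per group. Root chitinases cut CO8 within minutes, and colonized roots may do so faster, so run it with and without the inhibitor acetazolamide (1 mM, for 30 minutes beforehand and during exposure). Match solvent and pH, and check for side effects with flg22. If the gap narrows, degradation probably contributes.

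Also measure MAPK phosphorylation at about 10 minutes or defence transcripts at 30 to 60 minutes. If these are normal, the effect is probably confined to ROS. If they also fall relative to phosphate-matched controls, even with CO8 protected, while flg22 responses hold, you can say that symbiosis attenuates early chitin signalling. I would reserve "perception" for evidence on receptor abundance or binding.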